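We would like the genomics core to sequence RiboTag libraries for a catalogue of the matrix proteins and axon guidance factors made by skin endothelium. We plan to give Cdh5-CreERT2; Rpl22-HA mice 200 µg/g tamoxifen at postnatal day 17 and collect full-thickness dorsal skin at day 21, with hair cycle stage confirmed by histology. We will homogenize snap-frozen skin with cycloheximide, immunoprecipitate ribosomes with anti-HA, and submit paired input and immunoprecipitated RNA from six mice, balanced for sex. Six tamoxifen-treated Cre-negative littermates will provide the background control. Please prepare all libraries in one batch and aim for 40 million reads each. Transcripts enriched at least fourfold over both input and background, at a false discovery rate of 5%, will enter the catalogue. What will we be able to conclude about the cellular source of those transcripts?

The immunoprecipitation will report on every cell that recombined Rpl22 after day 17, so I need to work out which cells in full-thickness skin express Cdh5. Blood and lymphatic endothelium both do, and they will be pooled. That still fits a broadly defined endothelial catalogue.

Blood cells worry me less. Cdh5 drivers label them extensively when active in the embryo, but induction at day 17 largely avoids that. Abundant keratinocyte and fibroblast RNA will stick to the beads, but the Cre-negative samples and the input comparison should remove most of it. Histology takes care of hair cycle differences.

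Nerves are harder to dismiss. This driver's reputation for specificity fits tissues such as retina, which has no ensheathed peripheral nerves. Dorsal skin is full of them, and their perineurium is a barrier of flattened, tightly joined cells that can express VE-cadherin without being endothelial. I therefore see a substantial risk that this generous tamoxifen dose will tag perineurial ribosomes too. Those cells make basement membrane and sit around axons, so collagens, laminins and guidance cues are just what I would expect them to contribute.

Neither filter would catch this. Their transcripts would be truly HA-bound, absent from the Cre-negative pulldown, and strongly enriched over input because the cells are rare in whole skin. Six mice and 40 million reads would simply make the result more reproducible. Enrichment of Cldn1 or Slc2a1 might hint at the problem, but epidermal expression in the input could mask it, and markers cannot tell me which cell supplied a particular laminin.

So I would conclude that the transcripts are enriched on ribosomes of Cdh5-CreERT2-labelled cells, comprising blood and lymphatic endothelium and quite possibly perineurium. I am sure the sequencing alone cannot separate those sources, though unsure how large the perineurial share will be. I would run the libraries under that description, first staining day 21 sections for HA with ERG and a perineurial marker to see whether nerve sheaths are tagged. Any candidate you then want to call endothelial needs in situ hybridization that distinguishes vessels from the nerves running beside them.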